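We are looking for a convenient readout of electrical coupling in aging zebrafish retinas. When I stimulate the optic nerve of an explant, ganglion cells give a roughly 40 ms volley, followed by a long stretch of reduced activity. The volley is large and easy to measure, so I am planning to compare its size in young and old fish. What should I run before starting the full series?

Most people would first exclude antidromically activated cells and try shocking the bath. Both checks can pass even if nerve stimulation changes intrinsic excitability, so an apparent age difference in coupling could be misleading.

Instead, measure the volley and the reduction separately, then remeasure those cells with gap junctions blocked by 100 µM meclofenamic acid. If the reduction goes, showing drug action, but the volley stays, abandon the volley as your coupling readout. Its cause would remain unproven. This pattern has only modest support, from salamander, so test it at both ages.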